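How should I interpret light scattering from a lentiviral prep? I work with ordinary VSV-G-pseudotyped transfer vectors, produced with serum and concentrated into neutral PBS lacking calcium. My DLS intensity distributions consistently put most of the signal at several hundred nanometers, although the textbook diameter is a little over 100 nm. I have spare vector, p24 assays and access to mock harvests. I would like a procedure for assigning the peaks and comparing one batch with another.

Your main peak is probably clustered vector. The textbook diameter describes one virion, but these particles stick together when purification strips away serum protein. Expect about 400-500 nm with little serum per virion and 60-100 nm with plenty. Serum itself contributes peaks near 10 and 60 nm.

1. Measure vector, diluent and an identically processed mock at one attenuation and position. Inspect correlation curves alongside histograms. Filter only the buffer for routine sizing.
2. Calculate R = aggregate peak intensity / free-virus peak intensity. Large particles scatter disproportionately, so this does not count particles.
3. Run the decisive test by titrating serum, for example from 0 to 10%, into several vector dilutions below pH 7.4. Include carried-over serum in your totals. R should drop sharply as serum per virion rises. Concentrated vector may remain partly clustered at 10%, and dilution in PBS alone will not disperse it.
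4. Pass spare aliquots through a 0.2 µm filter, since serum scattering can lower R without dispersing anything. Dispersed samples keep their signal. Aggregated ones lose the large peak and can lose around half their p24.
5. Before calling the peak debris, see whether anti-VSV-G antibody and magnetic beads remove it.
6. If a single 200 nm peak appears and the protein peak vanishes, suspect serum plus calcium above pH 7.4, as in medium left in air. This takes hours at 2 mM calcium but is rapid near 6 mM. Test whether EDTA prevents it, and include virus-free medium, which also aggregates.
7. Compare batches at matched serum, pH, calcium and standing time, because p24 readings and transduction vary with state. Clusters may still be active.

These figures derive from a single laboratory, so verify them with your titration. Chromatographically purified or stabilized vector may differ, and serum may fail to disperse high-mannose envelopes.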